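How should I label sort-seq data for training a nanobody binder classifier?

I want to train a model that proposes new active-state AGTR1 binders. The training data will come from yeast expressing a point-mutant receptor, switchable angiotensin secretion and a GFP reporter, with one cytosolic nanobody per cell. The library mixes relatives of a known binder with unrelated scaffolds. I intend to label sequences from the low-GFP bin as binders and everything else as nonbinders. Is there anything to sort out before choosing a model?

Fix the labels first, since that rule could teach the model to reject real binders. In yeast that secrete agonist, a family of active-state nanobodies raises mutant AGTR1 reporter output by around two- to tenfold or more, with no increase in the absence of agonist. They would all land in your negative class. They may work by helping receptor reach the surface, but that has not been proved. Meanwhile AD101, a cytosolic active-state nanobody for adenosine A2A, wipes out that receptor's response. Binding has no fixed sign in these assays.

Here is what I would do.

1. Make two control cultures in the exact screening strain, one with your known binder and one with an irrelevant nanobody.
2. Measure density-corrected GFP at zero, intermediate and maximal agonist, using your planned incubation time. If they match throughout, verify that the binder is expressed and that the strain responds to agonist.
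3. Sort at the level giving the clearest separation. Save bright and dim tails separately, and sequence the input and middle too. Let the bright gate include twofold gains.
4. Re-sort the bright pool with agonist off and keep cells at baseline. These sorting choices come from how individual clones behave, so treat the first library run as a pilot.
5. For relatives of your known binder, give provisional positive labels to the tail in which that binder falls. If it caused no shift, keep both tails as candidates.
6. Keep both tails as candidates for the unrelated scaffolds, because your control says nothing about their direction.
7. Retest clones from each group. Remove dim ones that lost receptor or reporter, and keep reproducible bright ones even without extra surface receptor. Check that hits spare an unrelated receptor and raise AGTR1's agonist affinity.

Then train on three classes, enhancer, inhibitor and no detected effect, and reserve the binder label for confirmed clones.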